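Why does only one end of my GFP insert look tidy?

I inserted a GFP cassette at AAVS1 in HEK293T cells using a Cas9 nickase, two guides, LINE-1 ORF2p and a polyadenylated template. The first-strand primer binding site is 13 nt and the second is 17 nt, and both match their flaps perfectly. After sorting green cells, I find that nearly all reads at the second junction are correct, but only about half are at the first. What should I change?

Lengthen both binding sites to about 30 nt. A perfect match does not guarantee the starting point, because ORF2p prefers poly(A) and tolerates mismatches. Your first flap is probably priming on the tail, which leaves GFP working and so survives sorting. Look in the bad reads for template sequence from between the first site and the tail.

Expect something like 80% clean reads with little change in yield, but avoid 50 nt, which can reduce insertion. Support for these lengths is narrow, so remeasure yield and sequence both ends separately afterward.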